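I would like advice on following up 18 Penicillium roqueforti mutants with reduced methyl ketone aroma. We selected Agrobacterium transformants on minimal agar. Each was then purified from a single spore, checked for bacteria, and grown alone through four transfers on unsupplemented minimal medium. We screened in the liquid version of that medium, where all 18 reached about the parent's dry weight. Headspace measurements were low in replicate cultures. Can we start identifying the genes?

Yes, go ahead with mapping. Nutritional mutants complicate screens like this when colonies pass directly from mixed selection plates to rich medium. They may survive selection with help from nearby cells and later score low because they hardly grow. Your purified strains grew repeatedly on their own without supplements and reached normal dry weight in the assay, so that explanation does not apply. You do not need a supplementation panel.

Begin by ranking the mutants by methyl ketone output relative to the parent. Recover the insertion junctions with TAIL-PCR or inverse PCR, or sequence the genomes, which also helps reveal additional insertions and rearrangements. Verify each junction by ordinary PCR. Give priority to strains with a single insertion and to genes hit independently more than once. For an insertion between genes, consider both neighbors.

Next, reintroduce an intact copy of each leading candidate, or delete it independently in the parent, and repeat the headspace assay under the same conditions. Restored aroma after complementation, or the same loss in a fresh deletion, supports assigning the phenotype to that gene.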